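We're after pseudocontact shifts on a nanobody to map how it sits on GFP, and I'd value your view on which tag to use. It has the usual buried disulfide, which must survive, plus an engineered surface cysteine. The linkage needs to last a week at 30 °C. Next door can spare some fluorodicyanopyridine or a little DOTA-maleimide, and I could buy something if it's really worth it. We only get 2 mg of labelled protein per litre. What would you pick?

I'd spend the money on a rigid, preloaded, single-stereoisomer cyclen tag that forms an aryl thioether, such as C12 or M7-Nitro. That linkage should last the week, and preloading avoids risking scarce protein in a metal titration. Check availability first, as you may need to ask the originating labs. Get the Tb or Tm version plus a matching Y or Lu reference.

Of the free options:

- Fluorodicyanopyridine is my fallback if sourcing is slow. It gives a short, stable linkage, but building the chelator at a useful rate takes about 0.5 M cysteine or penicillamine with 300 mM NaCl. That much thiol could open your disulfide, so pilot it first.
- DOTA-maleimide is better suited to Gd relaxation measurements. Its flexibility shrinks the shifts, its isomers can multiply peaks, and ring hydrolysis can change the spectrum over a week.

Free the surface cysteine with one or two equivalents of TCEP for 30 minutes on ice, which a buried disulfide normally survives. Desalt, then immediately label 50 to 100 µM protein with three to five equivalents of tag at pH 7.5, overnight at room temperature. Try 50 µg first, confirming single labelling by mass and retained GFP binding by gel filtration.

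For docking, you need shifts across the interface. Fit the tensor on isotope-labelled nanobody in the complex, then measure shifts on labelled GFP, for which the tagged nanobody can come from cheap rich medium.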